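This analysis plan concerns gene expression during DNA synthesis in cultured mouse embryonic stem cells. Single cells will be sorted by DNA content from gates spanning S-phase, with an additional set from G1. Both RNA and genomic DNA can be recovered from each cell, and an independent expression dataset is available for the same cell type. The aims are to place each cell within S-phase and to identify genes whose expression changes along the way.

Cells will be staged by the fraction of their genome replicated. No cell will be excluded, and no sort rejected, because of a default Seurat phase label.

CellCycleScoring uses human tumor markers and assigns G1 whenever its S and G2/M scores are both negative. Independent scores centered on zero would give about a quarter G1, but coarse matching of control genes does not ensure that centering. We expect that most of our S-phase cells may be labeled G1, with the scarce S and G2/M labels marking early and late S. Because progression markers transfer poorly between systems, we will derive our own.

1. Each cell will be lysed with carboxylic acid magnetic beads to retain chromatin, and the supernatant will be used for full-length RNA-seq.
2. The DNA will be amplified and sequenced to about four million reads per cell.
3. Reads will be counted in 40–80 kb bins, widened if coverage is sparse, and corrected against G1 controls. A two-state hidden Markov model will identify replicated bins.
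4. The replication score will be 100 × replicated bins / analyzed bins, excluding X, abnormal chromosomes and blacklisted regions. Only cells scoring 10–90% will proceed, since the extremes are hard to distinguish.
5. Each gene's log expression will be fitted against the score with a generalized additive model. Markers must pass a false discovery rate of 0.05 and reach 1 TPM in at least 20% of cells. We anticipate a few dozen.
6. A diffusion map of the markers will be checked against the replication score, then rebuilt in the independent dataset, where Plk1 should rise along it.

If DNA recovery fails, recorded DNA content will be used for staging. Support for this approach comes from few cell lines, so we will measure our own mislabeling rate. The markers will serve only to order cells within S-phase, as they are not validated for classifying all phases.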